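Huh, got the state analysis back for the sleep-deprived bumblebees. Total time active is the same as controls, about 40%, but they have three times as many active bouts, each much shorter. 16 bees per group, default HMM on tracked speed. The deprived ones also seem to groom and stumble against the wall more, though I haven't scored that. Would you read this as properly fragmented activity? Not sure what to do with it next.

Not yet. Grooming and stumbling could split bouts without changing total activity, especially if your HMM uses Gaussian emissions, where one outlying speed can force a switch.

First check that both groups were scored with one shared model. Then watch about 30 short pauses and 30 short active bouts per group, blind to treatment, scoring stillness, grooming, walking, stumbling and tracking errors. If brief jolts are causing switches, refit with Student's t emissions, a shared variance and a small, fixed switching probability (try several), so single frames count for less. Also recount bouts after merging interruptions shorter than 2, 5 and 10 seconds, and compare wall with centre, keeping the bee as your replicate.

If the difference survives and the pauses are real stillness, I'd call it fragmented activity. If it's mostly grooming or stumbling, score and report those, since they could be deprivation effects themselves. To claim fragmented sleep, look separately at sustained immobility, commonly five minutes or more.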